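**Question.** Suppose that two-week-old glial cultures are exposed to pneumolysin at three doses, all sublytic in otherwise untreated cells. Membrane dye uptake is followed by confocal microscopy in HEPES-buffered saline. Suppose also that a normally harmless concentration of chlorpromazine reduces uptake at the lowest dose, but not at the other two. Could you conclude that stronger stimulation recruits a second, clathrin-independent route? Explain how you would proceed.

**Model answer.** The inference treats two individually harmless exposures as harmless together. Yet stresses can combine to cross an injury threshold, especially as one intensifies, and injured cells may accumulate a probe abnormally.

Both agents here act on membranes. At the upper doses, leakage or repair could conceivably offset real inhibition, creating the appearance of a second route.

Indeed, chlorpromazine's loss of effect at higher pneumolysin doses in glia comes with increased cytotoxicity, so the conclusion is unsupported until joint damage is excluded. I would measure the propidium iodide-positive fraction during uptake with vehicle, drug, toxin and the combination at every dose. If inhibition vanishes only where damage rises, those doses cannot identify a route. I would retest at lower stimulating doses, requiring permeabilization below about 5% and none added by chlorpromazine.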